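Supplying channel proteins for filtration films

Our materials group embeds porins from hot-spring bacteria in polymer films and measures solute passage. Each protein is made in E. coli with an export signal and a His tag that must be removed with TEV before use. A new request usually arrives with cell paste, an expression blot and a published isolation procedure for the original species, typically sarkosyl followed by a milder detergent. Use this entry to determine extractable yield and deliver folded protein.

1. Compare routes before committing the paste. Prepare total membranes and extract small portions with and without prior sarkosyl treatment, using the published detergent, 1% SB3-14 and 5% Elugent. This is the decisive step, because sarkosyl can leave a porin made in E. coli unextractable despite working in the original species. Screening only the treated pellet would hide that and could wrongly suggest misfolding.
2. Blot the same proportion of each supernatant and pellet. Include the sarkosyl wash to distinguish protein washed away from protein left behind.
3. Try TEV digestion in each candidate detergent. SB3-14 can extract well yet disable the protease.
4. Choose from your own blot. Evidence for the sarkosyl problem is scant and qualitative, and many porins fractionate well, so keep the published route if recovery and cleavage are good. If untreated membranes do better, start from the conditions below.
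5. Homogenise them in 20 mM Tris-HCl pH 8.0 with 150 mM NaCl and 5% (v/v) Elugent. Add protease inhibitors without EDTA, which would strip the nickel resin, and rotate at 4 °C overnight.
6. Remove insoluble material with one hour at 100,000 × g. Dilute the supernatant to 1.25% Elugent to lower the detergent load, then recirculate it through nickel resin overnight at 4 °C.
7. Wash in buffer with 0.25% Elugent and 30 mM imidazole, and elute by increasing imidazole to 250 mM. Chromatography now takes over the job of removing inner membrane proteins.
8. Digest with His-tagged TEV overnight at room temperature while dialysing to 10 mM imidazole. Collect the flow-through from a second nickel pass, which traps protease and uncut porin.
9. Gel-filter into a defined detergent, such as 0.45% (w/v) C8E4 if the films tolerate it, because Elugent is a mixture.
10. Confirm the expected oligomer and compare boiled with unheated gel samples before release, since solubility alone does not establish folding.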